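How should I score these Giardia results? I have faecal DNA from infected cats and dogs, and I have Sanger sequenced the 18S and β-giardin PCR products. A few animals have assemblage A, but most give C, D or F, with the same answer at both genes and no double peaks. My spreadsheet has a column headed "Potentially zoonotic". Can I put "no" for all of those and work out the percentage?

Put "undetermined" for now. In a mixed infection, a PCR may amplify one assemblage so preferentially that the other leaves no trace in the chromatogram. Your two assays both often miss B, so they can agree perfectly in an animal that carries it. Here is how to finish the job.

1. Use loci that cover each other's gaps. Keep 18S as the screen, checking that your fragment includes the 5′ positions that distinguish F, and follow it with β-giardin and glutamate dehydrogenase (GDH). GDH may amplify from only a minority of samples, but it can reveal B that the others miss. Triose-phosphate isomerase or assemblage-specific PCRs are reasonable extras, though you would need to verify their benefit.

2. Run the whole panel on every sample, including those whose results already agree.

3. Record every assemblage seen. Disagreement probably means a mixture, so never let two loci outvote the third.

4. Enter "yes" if any locus reliably shows A or B. Enter "no", meaning none detected, only if assays able to reveal both in mixtures have worked. If you have only C, D or F and those assays failed or were skipped, keep "undetermined". This rule matters most, because a failed GDH reaction excludes nothing.

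5. For each assay and assemblage, divide the samples it detected by those detected by any assay, treating cats and dogs separately. This overstates sensitivity, since infections missed by everything go uncounted. Known DNA mixtures give a more direct check.

6. Report the percentage scored "yes" as a minimum, with the number undetermined beside it.

The evidence on which assay misses what is limited, and your primers may behave differently, so do not borrow correction factors. Repeat surprising results, because contamination and recombination also cause disagreement. Your matching reads do establish that C, D or F is present, and finding A or B does not prove transmission to people.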